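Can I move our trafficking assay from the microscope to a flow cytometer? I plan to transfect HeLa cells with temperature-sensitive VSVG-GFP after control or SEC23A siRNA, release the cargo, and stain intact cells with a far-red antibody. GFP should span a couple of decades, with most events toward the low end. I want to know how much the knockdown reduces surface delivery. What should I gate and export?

Export individual events, because one overall mean understates the defect in bright cells. By imaging, SEC23A knockdown costs high expressers nearly a third of transport and modest ones about a tenth, on limited evidence, so check your own sizes.

Gate healthy GFP-positive singlets, including bright and surface-negative ones, with detectors and staining unsaturated. Calculate far-red/GFP after subtracting both backgrounds. Set common GFP bins beforehand, then compare siRNAs within each across independent repeats, checking that expression matches and that moved boundaries give the same answer. Report each bin unless the effect is flat.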